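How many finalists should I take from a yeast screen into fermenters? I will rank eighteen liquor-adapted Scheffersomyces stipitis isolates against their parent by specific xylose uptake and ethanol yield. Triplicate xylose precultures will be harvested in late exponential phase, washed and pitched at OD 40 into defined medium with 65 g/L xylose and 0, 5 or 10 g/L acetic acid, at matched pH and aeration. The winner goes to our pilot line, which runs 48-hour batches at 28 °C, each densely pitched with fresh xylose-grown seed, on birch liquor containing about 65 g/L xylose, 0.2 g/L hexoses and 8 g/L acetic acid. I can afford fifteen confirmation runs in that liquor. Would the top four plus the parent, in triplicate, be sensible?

Four is enough if the screen ranks strains on what the pilot line will ask of them, and yours appears to. A dense pitch of xylose-grown cells mostly measures conversion by cells whose xylose pathway is already induced. That can mislead when the process contains substantial glucose, because the yeast must then switch sugars in the presence of ethanol and acetic acid. Your liquor has only 0.2 g/L hexoses, which should disappear quickly, and your seed is also grown on xylose, so that transition should hardly matter.

Pitching at OD 40 could likewise hide poor growth from a small inoculum, and a single batch says little about survival through repeated recycling. Your line uses a fresh, dense pitch every time, so neither weakness would be exposed. The xylose concentration matches, and your acetic acid levels bracket the liquor's 8 g/L. Matched pH and aeration keep differences in undissociated acid and oxygen supply from masquerading as strain differences.

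The remaining risk is that birch liquor contains phenolics or furans absent from defined medium, which could reorder the isolates. Some reshuffling seems plausible to me, but all eighteen are already liquor-adapted, and confirming several in the real liquor is how you would catch it. Taking six plus the parent in duplicate would widen the net slightly, at the cost of making close finishers harder to separate and leaving a strain unreplicated if one run failed.

Take the top four plus the parent in triplicate, as you propose, and send forward the one that performs best in the liquor over your 48-hour batch.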